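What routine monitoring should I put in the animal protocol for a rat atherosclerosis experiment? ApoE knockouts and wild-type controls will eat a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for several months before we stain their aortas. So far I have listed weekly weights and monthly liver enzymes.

Change the feed first, because your knockouts might all be dead by the end of week two. They probably cannot clear the lipid load, and the apparent cause of death is lung edema. Animals are often simply found dead, so weights and liver enzymes are unreliable alarms. Your controls could meanwhile look fine for months.

Write in chow as the default, since knockouts develop high cholesterol and mild root lesions on it anyway. Should you need heavier disease, make the main experiment conditional on these steps.

1. Feed a gentler candidate, such as a cholate-free Western diet, to a handful of knockouts for a minimum of four weeks.
2. Assess respiration and activity twice a day from the outset, with labored breathing as a euthanasia criterion.
3. Sample lipids beforehand, around day five and weekly, withdrawing the diet for a continuing steep rise.
4. Necropsy casualties promptly. Edema or fat emboli rule the diet out.

Not every lab sees the same outcome, so confirm tolerance in your animals and keep watching after the pilot ends.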